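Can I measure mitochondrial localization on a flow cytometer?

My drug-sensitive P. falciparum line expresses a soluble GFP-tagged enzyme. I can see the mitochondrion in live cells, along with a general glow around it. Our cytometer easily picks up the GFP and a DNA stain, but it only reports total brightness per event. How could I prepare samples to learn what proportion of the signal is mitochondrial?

The usual approach is to make the parasite membrane saponin-sensitive with about 10 nM KAE609, roughly ten times its growth EC50, verify aldolase loss, and call the remaining fluorescence organellar. That dose may be ten to a hundred times too low. Proteins escape unequally, and even at 100 nM a cytosolic enzyme can partly stay behind when aldolase is gone. Your cytometer would count it as mitochondrial. At 1 µM, such an enzyme can clear completely while mitochondrial and apicoplast fluorescence survives.

1. Synchronize to 30–34 h trophozoites in normal-sodium medium. Rings and low-sodium-adapted parasites are not sensitized, and nobody should assume that 1 µM fixes this.
2. Show by blot that your saponin lot releases aldolase from treated cells but not from vehicle controls.
3. Incubate matched aliquots of about ten million infected cells with vehicle, 100 nM or 1 µM KAE609 for 2 h. Include untagged parasites for background and, ideally, a line expressing your fusion without its targeting leader.
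4. Leave the drug in, bring saponin to 0.05%, and wash twice with PBS.
5. Acquire promptly, gating on DNA rather than GFP so that emptied parasites still count. Divide background-subtracted mean GFP at 1 µM by the corresponding vehicle value.
6. Within about 15 minutes of extraction, image unfixed cells on poly-lysine with a soluble mitochondrial marker. The glow should be gone and the marker retained.
7. Dissolve parallel pellets in 2% SDS and blot equal parasite equivalents. Normalize GFP to the membrane protein EXP2 and check that treated/vehicle retention agrees with cytometry. If aldolase persists, investigate staging and saponin before increasing the drug.

Require complete loss of the leaderless control. If retention drops between 100 nM and 1 µM, add doses and find a plateau before reporting a proportion. The dose rests on tagged isoforms of a single enzyme, so these checks matter for both your protein and your readout.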